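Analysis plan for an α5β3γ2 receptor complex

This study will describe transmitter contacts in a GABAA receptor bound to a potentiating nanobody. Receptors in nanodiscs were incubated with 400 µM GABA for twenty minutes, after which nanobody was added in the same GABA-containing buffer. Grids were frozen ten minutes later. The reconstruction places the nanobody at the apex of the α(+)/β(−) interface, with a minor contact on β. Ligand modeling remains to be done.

Occupancy on a grid reflects which pockets the agonist could reach before freezing. A potentiator given beforehand may remotely shut the pocket of a subunit it touches, leaving it empty. Here, saturating GABA had twenty minutes of access before the nanobody arrived and remained present throughout, so that concern does not apply.

We will expect both sites to be occupied and proceed normally. We will refine without symmetry, confirm density in each pocket at a common contour, fit both GABA molecules, and tabulate their contacts. No additional preparation is needed.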